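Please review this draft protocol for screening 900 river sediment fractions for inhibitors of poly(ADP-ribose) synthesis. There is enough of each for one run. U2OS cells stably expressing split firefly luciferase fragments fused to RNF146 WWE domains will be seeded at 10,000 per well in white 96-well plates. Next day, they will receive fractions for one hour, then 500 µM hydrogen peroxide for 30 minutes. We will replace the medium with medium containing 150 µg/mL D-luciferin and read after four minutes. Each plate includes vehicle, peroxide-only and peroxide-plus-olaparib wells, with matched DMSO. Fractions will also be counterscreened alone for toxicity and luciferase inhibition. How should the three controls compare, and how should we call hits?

If light tracks poly(ADP-ribose), or PAR, we expect vehicle to be low, peroxide high, and peroxide plus olaparib near baseline. But firefly luciferase reports complementation only when its substrates are comparably available across wells. We supply the luciferin, while the living cells must supply the ATP.

Now we follow what peroxide does. It activates PARP1, which consumes NAD+ and can drive ATP down sharply, and 500 µM for 30 minutes is a substantial challenge for so few cells. Peroxide-only wells could therefore contain plenty of assembled luciferase with little fuel. Olaparib prevents PAR-driven assembly but also protects ATP, supporting light from background complementation. Our controls could converge or even invert, with olaparib brighter than peroxide alone. PAR also turns over quickly, so by 30 minutes we may be past its peak. We cannot tell from the protocol which effect will win.

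Would the counterscreens save us? They catch direct toxicity and luciferase inhibition, but without peroxide they miss this interaction. A fraction that worsens peroxide-induced ATP loss could look like a hit, while a real inhibitor could be discarded. Matched DMSO handles solvent effects, and the plate controls would expose a failed assay, but only after we had spent the fractions.

So we cannot yet assume the control order or call dim wells hits, and the risk of wasting our only run is substantial. We should first pilot the three controls across lower peroxide doses and shorter exposures, alongside cells expressing intact firefly luciferase. We screen only once peroxide gives a clear, olaparib-sensitive rise in the split reporter while the intact reporter stays steady. We should then run the planned luciferase counterscreen in those intact-reporter cells with peroxide present, calling hits where the split signal falls toward olaparib, well beyond control scatter, while the intact signal is preserved.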